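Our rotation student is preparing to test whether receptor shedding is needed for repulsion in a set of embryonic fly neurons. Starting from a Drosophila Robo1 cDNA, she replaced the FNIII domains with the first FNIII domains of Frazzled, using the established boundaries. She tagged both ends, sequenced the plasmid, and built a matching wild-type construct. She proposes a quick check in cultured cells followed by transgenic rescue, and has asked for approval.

Her plan is sound. The Frazzled replacement causes trouble when it is carried over to Robo3. In cultured cells, that chimera is cleaved like wild type and loses detectable binding to RPTP69d, a partner that raises Robo3 surface levels. A Robo3 project therefore needs direct mapping of the cut and a screen of new candidates for retained binding. Her cDNA is Robo1, the receptor this replacement is known to make uncleavable, and she kept the established boundaries. She can use it with the ordinary controls.

1. Express the chimera and the wild type in cultured cells at similar levels, and collect both lysates and medium.
2. Blot the lysates for the cytoplasmic tag. Divide the fragment signal by the sum of fragment and full-length signals, using unsaturated exposures. The chimera should give a clearly smaller value.
3. Probe the medium for the extracellular tag to confirm that less ectodomain is released.
4. Check surface expression by staining without detergent, and confirm Slit binding, as she would for any newly tagged preparation of this receptor.
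5. Insert both transgenes at the same genomic landing site, and express them with the same driver in a robo1 mutant background. Include mutants without a transgene as the baseline.
6. Confirm comparable expression on axons, and recheck cleavage in neural tissue.
7. Score midline crossing in stage-matched embryos, blind to genotype, and compare rescue by the two constructs.

If the wild type rescues and the chimera does not, despite passing these controls, the result supports a requirement for shedding in her neurons. If both rescue, normal levels of shedding appear unnecessary under those expression conditions. She has no need to map the site or redesign the receptor before starting.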